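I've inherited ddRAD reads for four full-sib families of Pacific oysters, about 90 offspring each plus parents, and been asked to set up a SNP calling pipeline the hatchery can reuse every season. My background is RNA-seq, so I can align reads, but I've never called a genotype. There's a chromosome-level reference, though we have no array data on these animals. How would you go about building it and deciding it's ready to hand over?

I would build a reference-based Stacks pipeline in Snakemake or Nextflow, with pinned software versions, and use inheritance in your families as the truth set.

Demultiplex with process_radtags, trim adapters, align with BWA-MEM, then run gstacks and populations to export a VCF. Skip duplicate removal unless the libraries have molecular identifiers, since ddRAD reads share endpoints. Calling with bcftools is a good alternative if you want to genotype a fixed site list each season.

Start by masking genotypes below 10 reads or GQ 20. Remove failed samples, then keep biallelic SNPs with 90% call rate and less than about twice the median depth. Verify parentage before filtering on Mendelian errors, as hatchery mix-ups are common.

Oysters are extremely polymorphic, so restriction site null alleles will be frequent. Flag loci within each family where parents and offspring are opposite homozygotes. Real segregation distortion is also common, so avoid strict segregation or Hardy-Weinberg filters.

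Checking only segregating markers misses false heterozygotes at monomorphic sites, which can survive strict GQ cutoffs. Within each family, classify all sites by heterozygosity: below 0.2 suggests AA×AA, above 0.8 AA×aa, and the rest AA×Aa (Aa×Aa if minor allele frequency exceeds 0.37). Count impossible genotypes per class, comparing callers at equal numbers of segregating calls, since GQ scales differ.

Tune on two families, freeze the settings, and test on the other two. I would hand over when Mendelian errors are around 1% or less before filtering on them, false SNPs are few, independent replicate libraries agree at about 99%, and a colleague can reproduce your results from the instructions alone. Ask the hatchery to include the same few control DNAs every season to reveal shifts in size selection.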